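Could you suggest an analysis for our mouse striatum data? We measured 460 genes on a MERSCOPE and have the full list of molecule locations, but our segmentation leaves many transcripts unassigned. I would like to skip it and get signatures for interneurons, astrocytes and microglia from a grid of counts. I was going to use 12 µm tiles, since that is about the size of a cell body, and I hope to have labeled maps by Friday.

Maps made from those tiles could show single genes that you mislabel as cell types, probably because each tile holds too little RNA for markers to vary together. Use independent component analysis, which can pull scattered populations out of mixed tiles around 40 µm wide. Fit roughly 100 components to normalized counts at 10, 20, 30, 40, 60 and 90 µm. Standardize each component's gene loadings and count those with |z| ≥ 3. Plot the fraction of components having only one such gene, and pick a width comfortably above its sharp upturn.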